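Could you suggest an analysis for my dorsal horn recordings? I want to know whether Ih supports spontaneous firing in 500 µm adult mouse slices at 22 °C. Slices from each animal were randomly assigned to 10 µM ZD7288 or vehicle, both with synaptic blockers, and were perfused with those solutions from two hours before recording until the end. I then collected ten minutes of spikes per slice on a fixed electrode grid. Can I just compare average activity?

Yes, you can. Short recordings mislead when they closely follow drug addition, because ZD7288 can take 70–90 minutes to suppress Ih in thick, cool tissue. Your slices had already spent two hours in it, so use all ten minutes.

Calculate spikes per minute across the grid, keeping quiet slices in the analysis. Average by treatment within each mouse, and report the paired difference with a confidence interval. Your vehicle slices account for elapsed time. Reduced activity would support a role for Ih, although prolonged ZD7288 can also affect other targets.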